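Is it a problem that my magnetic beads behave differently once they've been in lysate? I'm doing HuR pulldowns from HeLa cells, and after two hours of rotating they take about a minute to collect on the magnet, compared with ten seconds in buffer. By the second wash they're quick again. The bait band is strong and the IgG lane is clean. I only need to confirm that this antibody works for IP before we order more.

No, that's normal. Lysate is more viscous than buffer, largely because of released DNA and concentrated protein, so the beads travel more slowly. Their recovery by the second wash shows that they aren't permanently aggregated. A strong bait band with a clean IgG lane is the result you needed, so provided it runs at about 36 kDa, as HuR should, go ahead and order more.

For future pulldowns, leave the tubes on the magnet for two minutes at the first collection, or until the liquid clears, so that you don't discard beads with the supernatant. Ask for the same antibody lot if it's available, particularly if it's a polyclonal.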